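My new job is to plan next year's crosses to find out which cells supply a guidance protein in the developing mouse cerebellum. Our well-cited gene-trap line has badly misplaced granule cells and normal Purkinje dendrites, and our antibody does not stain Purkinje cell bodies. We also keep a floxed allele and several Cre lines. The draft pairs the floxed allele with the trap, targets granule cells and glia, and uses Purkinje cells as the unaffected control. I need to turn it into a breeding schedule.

The whole schedule assumes that the trap shows complete loss. Traps usually leave coding exons intact, and splicing around the cassette could provide enough protein for Purkinje cells while granule cells fail. My control cells might need the gene too. I need a verified germline deletion first.

1. I will check that recombining our floxed allele disrupts the coding sequence early, then cross carrier males to Sox2-Cre females.
2. I will identify deletion carriers and backcross for about five generations, removing Cre and standardizing the background.
3. I will intercross heterozygotes, expecting one quarter nulls and one quarter wild types. With normal viability, 40 pups give about a 90% chance of at least six of each.
4. I will confirm protein loss by western blot with a validated antibody, and score heterozygotes separately because losing one copy may matter.
5. I will compare trap and deletion at matched age and background, for both cell types and every readout, and assay correctly spliced transcript and full-length protein. Some traps are true nulls, and phenotypes alone are only indirect evidence of leakage.

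Meanwhile, my Purkinje entry reads "no defect was detected with this allele," however tight the measurements are.

The blank staining also needs checking, since sections through cell bodies can miss dendritic protein. I will examine several developmental ages by single-cell sequencing or with a tagged allele, imaging whole cells. Purkinje cells stay on my list of possible sources.

For the conditional crosses, I will pair the floxed allele with the deletion and use deletion heterozygotes as the baseline. The trap might add effects of its own, although evidence for that is weak and my matched comparison will help check it. Finally, I will delete in candidate populations separately and together, comparing severity with the null, because neighbors can compensate by increasing expression.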